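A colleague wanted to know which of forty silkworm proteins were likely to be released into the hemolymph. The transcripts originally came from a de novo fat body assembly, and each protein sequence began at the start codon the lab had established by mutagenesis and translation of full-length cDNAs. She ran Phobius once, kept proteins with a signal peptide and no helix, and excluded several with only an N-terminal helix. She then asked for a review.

Her filter is appropriate. Excluding proteins with an early helix is risky when software such as TransDecoder has guessed the starts, because a spurious upstream extension can make Phobius label a signal peptide as transmembrane. Such sequences need trimming to the methionine just before the helix, followed by another run. Here every start was established at the bench, so there is no extension to remove. The excluded proteins are reasonably read as membrane-anchored, and she can proceed with her list of predicted soluble proteins as it stands.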